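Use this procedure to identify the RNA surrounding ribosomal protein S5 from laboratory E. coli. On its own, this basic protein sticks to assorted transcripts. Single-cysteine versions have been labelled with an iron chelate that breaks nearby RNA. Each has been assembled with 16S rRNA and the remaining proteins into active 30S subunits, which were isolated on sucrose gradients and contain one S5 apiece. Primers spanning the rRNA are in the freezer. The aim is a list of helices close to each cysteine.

Before choosing conditions, ask whether the labelled protein can cut from places other than its proper site. That happens when an excess of a loosely specific protein is mixed with naked, unstructured RNA. In such experiments, dilute nuclear extract can improve contrast, probably by supplying competitors for weak sites. These particles, however, hold one S5 on folded, protein-bound RNA, and the gradient has removed free conjugate. Work in clean buffer as usual, because extract would scavenge radicals with no compensating benefit.

1. Assemble and isolate reference subunits containing mock-conjugated cysteine-free S5. They account for existing nicks and natural reverse transcriptase stops.
2. Exchange all samples into a sucrose-free ribosome buffer, keeping the magnesium concentration that supports activity. Sucrose consumes radicals, while magnesium holds the particle together.
3. Dispense equal amounts of subunits and cool them on ice for 5–10 minutes. Add no extra conjugate, since the site is already filled.
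4. Start cleavage with freshly made ascorbic acid at 5 mM and H₂O₂ at 0.025%. Allow every tube 10 minutes on ice so that exposures match.
5. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Phenol-extract and precipitate the RNA to remove material that would hinder reverse transcription.
6. Extend the whole primer set alongside sequencing lanes, because neighbours in the folded particle can be far apart in sequence.
7. Scale lanes by their unchanging background bands, then calculate sample intensity divided by reference intensity. A value of 2 or more marks a strong cut. Values of 1.2–2 are weak and variable, so confirm them independently.
8. Mark reproducible cuts on the 16S secondary structure. Report them as proximity, since cleavage does not establish that a contact is needed for function.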